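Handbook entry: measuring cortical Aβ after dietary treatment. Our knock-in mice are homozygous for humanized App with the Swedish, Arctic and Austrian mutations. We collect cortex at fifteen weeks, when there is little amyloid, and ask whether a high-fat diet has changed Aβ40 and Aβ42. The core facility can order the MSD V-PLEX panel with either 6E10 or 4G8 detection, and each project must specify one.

1. Order 4G8 if you can afford only one kit. The Arctic substitution lies in its epitope, which makes 6E10 look safer, but binding can survive a substitution, and background and epitope access also govern sensitivity. For young Arctic brain, 4G8 is reportedly the more sensitive kit.
2. Whenever possible, try both on the same pooled cortex extracts, because that preference rests on one laboratory's word and its margin is unknown.
3. Titrate from undiluted soluble extract and 1:20 guanidine extract, since peptide is scarce. Match the guanidine in the standards, because it affects binding.
4. Keep the kit that quantifies the pool at the greatest dilution with acceptable linearity and spike recovery. Assess Aβ40 and Aβ42 separately, as they may behave differently.
5. Report Aβ42/Aβ40 and fold changes between diets alongside concentrations. Even the better kit may under-read Arctic peptide, but a shared detection factor cancels in these homozygotes.
6. Calibrate with matching synthetic peptides before comparing amounts between genotypes, or weak binding could pass for low abundance.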